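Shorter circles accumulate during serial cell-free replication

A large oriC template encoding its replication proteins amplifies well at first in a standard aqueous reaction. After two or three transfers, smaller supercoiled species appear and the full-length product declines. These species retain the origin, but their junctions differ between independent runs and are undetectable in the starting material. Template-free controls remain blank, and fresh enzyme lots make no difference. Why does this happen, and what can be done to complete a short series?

These are almost certainly deletion derivatives that behave as replication parasites. Occasional breakage and rejoining, or aberrant repair of stalled forks, produces a smaller circle that retains oriC. It finishes replicating sooner and, in a shared solution, uses proteins made by the full-length templates, so it gains at every transfer. The differing junctions indicate that deletions arise independently during each run, which explains why fresh enzymes don't help.

For a short series, stay in bulk and try crowding first. In a dialyzed PURE reaction, add 8% (w/v) dextran 200,000 to both the reaction and the outer buffer in every round. This can suppress the smaller circles for about five rounds, possibly by reducing DNA breakage. Start from clean template, since it may not remove existing deletions. The benefit is uncertain in other formats, so run a line without dextran alongside for at least three rounds.

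You can also limit the parasites' opportunity. Stop each round as soon as full-length product plateaus, and transfer with three- to fivefold dilutions so that fewer doublings are needed. If that is insufficient, isolate the full-length supercoiled band from low-melting agarose between rounds, avoiding UV and recovering it with agarase. Exonuclease treatment won't help, because the parasites are closed circles too. Report any size selection, since the series then no longer shows unaided maintenance.

If deletions persist or you need a longer series, run the reaction in water-in-oil droplets at less than one template per droplet, ideally 0.1 to 0.3 on average. A circle that has lost essential genes then has no helper and cannot amplify. For 10 µm droplets, that means roughly 0.3 to 1 pM template. Break the emulsion, dilute and re-emulsify at each transfer. First confirm that a single template expresses enough protein to replicate, and remember that any replication protein supplied in purified form removes selection for its gene.

Run three independent lines and save an aliquot at every transfer, so you can restart from a clean one. Track the qPCR ratio of oriC to a distant locus, which rises as deletions spread, and go back at least one round before the rise. Confirm the final product by restriction digest or, to catch origin mutations too, long-read sequencing.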